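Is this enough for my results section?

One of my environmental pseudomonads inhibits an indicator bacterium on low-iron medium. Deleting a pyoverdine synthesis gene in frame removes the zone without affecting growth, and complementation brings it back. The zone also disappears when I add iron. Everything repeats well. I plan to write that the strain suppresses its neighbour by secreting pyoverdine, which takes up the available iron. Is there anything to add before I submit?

None of your plates exposes the indicator to pyoverdine on its own. Each experiment turns the whole pathway on or off, including the iron addition, which represses it. A separate antimicrobial that needed the pathway's enzymes or signals would give identical results. At present you can write that inhibition requires the gene and low iron, with the compound unidentified. To go further, do the following, giving priority to the first two jobs.

First, purify and test it. Pass cell-free supernatant over C18, wash with water, and recover the pyoverdine in 70% acetonitrile. Remove the solvent and use HPLC to look for co-purifying metabolites. With your existing indicator and agar, apply a range of doses covering what your strain actually secretes. Include iron-saturated pyoverdine and solvent alone. A weak effect at those doses cannot explain a large zone.

Second, see whether you can have pyoverdine without antagonism. Measure both in several low-iron media, such as casamino acids and glucose minimal medium, and examine any inactive mutants for continued production. Lots of siderophore with no inhibition argues that it is insufficient. Compare the extracts on identical agar, as susceptibility can vary with medium.

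Third, locate the activity chemically. Extract both cells and supernatant from the active medium with ethyl acetate, and keep the aqueous layer because pyoverdine remains there. Take reversed-phase HPLC all the way to 100% acetonitrile and hold it, since some inhibitors emerge only then. Bioassay each fraction and treat your mutant the same way.

Fourth, remove other candidate pathways, for example lipopeptide synthesis. A diminished zone that survives suggests a mixture.

If realistic amounts reproduce the inhibition and the activity stays with pyoverdine during purification, name it. If loading it with iron then abolishes the effect, your sequestration claim has support too. Siderophores frequently work this way. Evidence for hidden inhibitors is narrow, shared machinery is only a proposed cause, and these tests will tell you which case you have.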